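One band, one plasmid: that's how I'd have misread the gels in today's reading. A large DNA circle, once opened by nuclease, can settle exactly where a linear plasmid already runs, so the pair looks like a single molecule.

Protein sizing columns set a similar trap. Six subunits, if compact or prone to separate, can elute like four and seemingly confirm a crystal structure. Both times, a location fits more than one explanation, and expectation picks the winner.

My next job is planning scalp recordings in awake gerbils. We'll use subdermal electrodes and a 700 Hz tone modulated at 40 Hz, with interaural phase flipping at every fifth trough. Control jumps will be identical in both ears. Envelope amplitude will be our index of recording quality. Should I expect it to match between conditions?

I'm also naming a signal by location, so I'll unknowingly include whatever else lives there. Eight flips per second should evoke harmonics, with the fifth at 40 Hz: my opened circle, landing on the envelope's band. I could mistake the resulting mismatch for unequal quality.

In humans, periodic flipping modestly raises that peak, probably through harmonics, although single flips can depress it. Waves can also cancel, so in gerbils I can only suspect a shift, of unknown sign.

Modulation near 80 Hz is safer in humans because the harmonics have dwindled there. I'll pilot 80 Hz, flipping every tenth trough, and examine 72 and 88 Hz. If flipping leaves peaks there, I'll use nonharmonic noise bins as my index.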